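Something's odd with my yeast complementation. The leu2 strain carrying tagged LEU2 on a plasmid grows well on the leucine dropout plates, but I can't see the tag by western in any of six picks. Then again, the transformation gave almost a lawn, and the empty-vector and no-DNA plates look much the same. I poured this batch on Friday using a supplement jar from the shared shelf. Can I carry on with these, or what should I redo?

Redo the transformation on new plates. A leu2 strain given no DNA shouldn't grow without leucine, so you had no effective selection. Your six picks are almost certainly untransformed, which would explain the blank westerns.

My bet is that the plates contain leucine, because the jar was a complete mix, a different dropout or a contaminated stock. Read its label, and check that you used yeast nitrogen base without amino acids, with no yeast extract or peptone. The other real possibility is that your culture is already Leu+, through a strain mix-up or contamination. Reversion would usually give scattered colonies rather than a lawn.

To tell these apart, pour a batch with 6.7 g/l yeast nitrogen base without amino acids (with ammonium sulfate), 2% glucose, 2% agar and trusted leucine dropout mix at the label's rate. On both old and new plates, streak the culture you transformed, the strain from frozen stock and a known Leu+ control. Streak thinly, since heavy patches grow a little on carried-over nutrients, and allow two to three days at 30°C. If the frozen stock grows only on Friday's plates, discard that batch and flag the jar. If your culture grows on the new plates but the stock doesn't, restart from the stock. If both grow, check the genotype and try a verified leu2 strain.

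You can save time by repeating the transformation as soon as the stock has grown up. Use 100 to 500 ng of plasmid and the same controls, resuspend in water, and plate a tenth and the remainder separately. Expect distinct colonies with plasmid and none without DNA. Empty vector should also give none, unless its backbone carries LEU2, in which case growth can't test your tagged copy.

Restreak a few colonies and grow them in leucine dropout medium for the western, including a known tagged protein as a control. Only if those transformants are blank would I check the tag's reading frame and your extraction.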